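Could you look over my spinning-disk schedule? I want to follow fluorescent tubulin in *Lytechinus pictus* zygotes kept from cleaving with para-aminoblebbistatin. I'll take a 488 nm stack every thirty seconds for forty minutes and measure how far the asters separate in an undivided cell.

Test that schedule before collecting data. Arrested *Strongylocentrotus purpuratus* embryos begin constricting, and can divide, under 5–7 minutes of intense white fiber-optic light while still in drug. Whether your laser and species behave similarly is unknown.

Keep your stock covered. Run the full acquisition on one arrested sample while another stays dark at the same temperature, watching for heating. After solvent controls divide, score both simultaneously for deep furrows or division. If only imaged embryos escape, try less light and heat, then retest. Film asters only with settings that leave both samples arrested.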